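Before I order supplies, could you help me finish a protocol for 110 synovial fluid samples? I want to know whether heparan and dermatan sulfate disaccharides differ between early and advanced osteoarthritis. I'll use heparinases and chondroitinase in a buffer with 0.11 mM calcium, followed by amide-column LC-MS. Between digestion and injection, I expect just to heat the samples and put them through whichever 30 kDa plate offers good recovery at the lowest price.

Put EDTA on your order, and choose the plate by its material as well.

An amide column receiving calcium-containing digests loses its separation relatively quickly, while with EDTA the separation holds. That comes from working experience on Waters BEH Amide, without a matched control, and on another amide column I would include it as a precaution. Your heating and filtering deal with the enzymes, but free calcium goes straight through a 30 kDa membrane.

Recovery figures also say nothing about what a plate adds. In practice, polyethersulfone and polypropylene plates give off large amounts of PEG-like material in water/acetonitrile, and PEG can reduce ionization. The cellulose plate Millipore MSUN03010 runs clean and returns nearly all the internal standard. Order by that number, because descriptions of its membrane vary.

When digestion is complete, bring each sample to 2.5 mM EDTA. Heat for 10 minutes at 95 °C, then centrifuge for 5 minutes at 3364 × g. Spin the supernatant through the cellulose plate at the same settings, combine the filtrate with an equal volume of acetonitrile in glass, and inject.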